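An added label can get in the way of a protein's contacts, and the loss may show in only some of its tasks.

Fission yeast with fluorescently tagged spindle motors grow well and make normal numbers of spores. Nevertheless, their spindles can be abnormal in the first meiotic division, which possibly has less motor activity to spare.

Similarly, a small tag on a bacterial resistance protein can preserve protection against one antibiotic while weakening it against a close relative. The tagged end touches the ribosome, which may explain the impairment. In both cases, a passed test says little about a neighbouring task.

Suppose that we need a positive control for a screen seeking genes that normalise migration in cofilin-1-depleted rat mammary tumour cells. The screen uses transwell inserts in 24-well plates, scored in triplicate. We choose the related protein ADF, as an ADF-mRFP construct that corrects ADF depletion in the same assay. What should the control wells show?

This construct, too, has qualified in one task and been assigned another. Correcting ADF depletion corresponds to yeast growth or the first antibiotic, and replacing cofilin-1 to meiosis or the second. Analogy only raises the doubt, but for these cells there is direct, if limited, evidence: expect migration to stay high, possibly because the tag restricts activity or binding. We might then discard a working screen, or decide that ADF cannot substitute.

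A fusion can rescue its own knockdown completely and still fail at a replacement that the untagged protein manages. Use untagged ADF as the control, with a fluorescent marker produced separately from the same vector, and include knockdown-resistant, untagged cofilin-1. Confirm expression by immunoblot. Both should bring migration down from the unrescued level towards that of undepleted cells.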